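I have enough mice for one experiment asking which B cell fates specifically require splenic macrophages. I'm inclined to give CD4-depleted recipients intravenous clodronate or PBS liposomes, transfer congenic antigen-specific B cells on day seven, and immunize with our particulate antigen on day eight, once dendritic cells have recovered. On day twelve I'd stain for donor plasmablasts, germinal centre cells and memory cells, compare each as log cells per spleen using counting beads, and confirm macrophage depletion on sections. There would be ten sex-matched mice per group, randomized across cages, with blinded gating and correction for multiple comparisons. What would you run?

What would your readout show if clodronate left the spleen with fewer B cells of every kind? All three donor counts could drop, the sections would confirm depletion, and you might report three specific requirements where there was only general loss. You need a reference that separates those readings.

Whether such loss really happens is something only an experiment with the liposomes could reveal. They can shrink the whole splenic B cell pool substantially, and the deficit can outlast dendritic cell recovery. The evidence is thin and not every laboratory sees it, so find out in your own mice by reporting bead-based total B cells for each group.

Run the two groups of ten as scheduled, with a B cell gate wide enough to retain CD138-positive cells that have lowered CD19. If totals match, your absolute counts stand. If they fall, make each subset's frequency among B cells the main comparison, and claim selectivity only where its share of the donor population drops too.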